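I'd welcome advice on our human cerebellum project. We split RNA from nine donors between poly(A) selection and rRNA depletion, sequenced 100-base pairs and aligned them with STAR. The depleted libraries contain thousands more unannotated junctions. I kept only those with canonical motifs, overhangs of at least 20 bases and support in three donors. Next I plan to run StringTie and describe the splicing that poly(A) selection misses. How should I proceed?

Screen the alignments first. STAR can split unspliced reads between nearby similar repeats, inventing introns that pass all your filters. In brain, expect this to affect roughly five to eight times the share of spliced alignments after rRNA depletion as after poly(A) selection. Run EASTR on every sample and the guide annotation. It aligns each junction's flanks to each other and checks their genomic copy number. Remove alignments supporting flagged junctions, report each preparation's flagged fraction, and recount distinct junctions before assembling. Interpret only the remaining excess, remembering that survivors are still unproven.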